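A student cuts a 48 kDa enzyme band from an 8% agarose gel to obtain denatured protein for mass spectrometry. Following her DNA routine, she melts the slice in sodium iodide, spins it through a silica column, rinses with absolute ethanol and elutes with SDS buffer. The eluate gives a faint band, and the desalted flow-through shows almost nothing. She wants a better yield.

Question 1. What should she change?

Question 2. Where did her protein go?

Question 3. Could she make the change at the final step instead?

Answer 1. She should add fresh DTT or β-mercaptoethanol to about 1% before heating the slice, using final concentrations of 5 M NaI and 1 M NaCl.

Answer 2. It probably remains on the silica, since the nearly empty flow-through suggests that binding worked. Heating may oxidize protein into crosslinked aggregates that resist elution, although this mechanism is inferred.

Answer 3. No, reductant in the eluent alone is insufficient. It must be present during melting. The size of the benefit is uncertain, so she should compare equal loads melted with and without it.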